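Can a helper also be a rival? Chemists making guanidines with iodine add a base to help an amine join a reactive intermediate. But with secondary amines, the base tetramethylpiperidine grabs some intermediate for itself, and the yield falls. Anything we add in a supporting role may take what the principal reactant needs.

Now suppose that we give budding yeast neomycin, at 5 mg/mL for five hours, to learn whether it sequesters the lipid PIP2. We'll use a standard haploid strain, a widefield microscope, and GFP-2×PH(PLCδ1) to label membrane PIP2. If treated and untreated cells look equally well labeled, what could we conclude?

Notice that our helper attaches to the same target as the substance we're testing. With only so much target available, success for one comes at the other's expense. Read PIP2 for the intermediate, probe for the base, and neomycin for the amine. We risk a false negative, so we could conclude very little.

Indeed, at normal PIP2 levels this probe stays on the membrane while neomycin is disrupting signaling, probably because the probe wins the contest. Our chemist switches bases. We need our label, so we use something learned in yeast: partial depletion makes the assay responsive. Induce the PIP2-consuming enzyme myristoylated p110α with 2% galactose for five hours, checking that labeling becomes intermediate. Run active and kinase-dead strains, each with and without drug. If neomycin sequesters PIP2, the active strain should lose more labeling. Then make the corresponding growth comparison with weaker, soluble p110α.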